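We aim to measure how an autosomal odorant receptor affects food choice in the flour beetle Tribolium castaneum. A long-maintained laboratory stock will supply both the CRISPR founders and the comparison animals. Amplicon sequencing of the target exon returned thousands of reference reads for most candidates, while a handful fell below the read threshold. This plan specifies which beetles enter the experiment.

Accepting every beetle with reference reads could place existing mutants among the controls and understate the receptor's role. A chromosome missing a primer site contributes no reads at any sequencing depth. Carriers consequently look normal, and homozygotes are discarded as poor libraries. This can happen at period in white-eyed crickets, where a resident deletion imitates a knockout. Whether our beetles have anything similar must be tested.

Low-read samples will count as unresolved genotypes. We will amplify their target exon, an adjacent exon and an unlinked quality control. Persistent target failure despite good control amplification will lead to mapping along the gene and sequencing of cDNA across the gap.

Admission will depend on copy number, even if every library succeeds on repetition. Each virgin male and female will be tested by locally validated qPCR against a single-copy autosomal locus. Ratios around 1 qualify, whereas ratios around 0.5 indicate carriers.

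Qualified beetles will be paired individually, and their offspring checked for dosage and normal food choice before families are merged. An edited beetle will be scored homozygous only if it has two copies and both parents carried the edit.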